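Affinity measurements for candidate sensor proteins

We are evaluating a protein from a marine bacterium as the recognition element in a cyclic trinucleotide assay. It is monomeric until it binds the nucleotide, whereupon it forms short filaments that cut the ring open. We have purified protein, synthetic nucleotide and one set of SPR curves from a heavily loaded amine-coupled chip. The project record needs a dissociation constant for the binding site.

Crowded protomers can assemble and cut ligand on the chip. The fit counts departing products as dissociation, so binding can look tens of times weaker than it is.

1. Obtain a non-cleavable analogue to separate binding from turnover. Use full 2′-fluoro substitution if the 2′-OH is the nucleophile, and confirm by HPLC that it survives the enzyme.
2. Couple six twofold protein dilutions, from 1 µM to about 30 nM, because spacing hinders assembly. Check that Rmax = immobilised RU × ligand mass/protein mass stays measurable.
3. Run both ligands on each surface and plot the 1:1 KD against immobilised RU. Turnover makes only the native KD fall with loading. If the analogue also shifts, investigate avidity or mass transport.
4. Record the native low-density plateau, where turnover no longer matters, and check that the analogue agrees. Without a plateau, record an upper bound and use the analogue as a surrogate, noting that modification may alter binding.

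Evidence for this effect comes from one protein, so let these controls establish its size for yours.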